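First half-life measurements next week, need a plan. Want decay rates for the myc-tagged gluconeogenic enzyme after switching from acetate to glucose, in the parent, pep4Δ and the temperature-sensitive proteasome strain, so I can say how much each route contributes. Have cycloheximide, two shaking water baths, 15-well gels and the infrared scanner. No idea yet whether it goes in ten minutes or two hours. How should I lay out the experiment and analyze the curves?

Run a parent-only pilot first, sampling at 0, 5, 10, 20, 40, 60, 120 and 180 minutes after glucose, at the mutant's restrictive temperature. Then choose seven points spanning about three half-lives, so two courses and a ladder fit on each gel. Do the pilot with and without 100 µg/mL cycloheximide. Glucose already represses the native promoter, and cycloheximide can interfere with vacuolar delivery, so omit it if it slows decay.

For the main experiment, grow all three strains at 25°C and keep the time in acetate identical, since starvation length can change the route. Keep one bath at 25°C and shift every strain to the other, usually at 37°C, for 30 to 60 minutes. Take time zero, then add glucose to 2%, staggering flasks by a minute. Collect three biological replicates on separate days, and include a no-glucose control and a 25°C comparison once.

Put equal culture volumes, about one OD unit initially, straight into cold TCA at 10% final. Load equal culture equivalents so growth doesn't masquerade as degradation, and use a total protein stain to check recovery and transfer. A dilution series of time zero will establish the scanner's linear range.

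Subtract background, divide by time zero and fit each replicate to an exponential, allowing a lag or plateau only if clearly present. Half-life is ln(2)/k. Report the mean and spread across replicates, or a lower limit if the band barely falls. Quantify the full-length band, remembering that clipping off myc also looks like decay.

Estimate each route's share as 1 minus k(mutant)/k(parent). If the shares sum to roughly one, parallel routes are a reasonable reading. Otherwise, report dependence on each route, since compensation, sequential steps or a leaky allele prevent a clean split. If the proteasome mutant shows no effect, confirm the block by blotting for accumulated ubiquitin conjugates.

If pep4Δ slows decay, call that share Pep4-dependent until anti-myc immunofluorescence shows the enzyme accumulating inside pep4Δ vacuoles after glucose. Losing vacuolar proteolysis might also stabilize it indirectly by changing nutrient signaling, though that mechanism is untested. If it stays cytoplasmic, leave the site unresolved and compare its mobility in parent and pep4Δ extracts, with and without phosphatase. Reduced phosphorylation would suggest an effect upstream of degradation.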